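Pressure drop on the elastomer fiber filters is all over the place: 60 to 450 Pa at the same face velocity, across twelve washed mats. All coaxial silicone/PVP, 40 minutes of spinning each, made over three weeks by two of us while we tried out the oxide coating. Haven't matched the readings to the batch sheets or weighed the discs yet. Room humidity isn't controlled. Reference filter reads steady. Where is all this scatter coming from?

Most likely the mats differ in how much their fibers fused during curing and washing. Humidity softens the PVP sheath, so even plain mats vary. Oxide spun in the sheath can leave normal-looking fibers nearly airtight after washing, possibly by hindering cure. Next comes mat weight, since equal spinning times don't guarantee equal deposits. Pinholes or edge leaks could explain the lowest readings.

Weigh the dried discs, divide pressure drop by mass per area, and sort by coating route, loading, operator and date. If the spread collapses, spin to a target weight. If high values remain, look for glossy, translucent patches, which indicate fusion. Backlight the low ones for holes, and remount one three times, because soft mats can leak where your reference seals.

For fusion, spin below 40% humidity and cure until an offcut survives washing. If it tracks oxide in the sheath, coat after curing and washing, and lightly, since heavy coats may block pores.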